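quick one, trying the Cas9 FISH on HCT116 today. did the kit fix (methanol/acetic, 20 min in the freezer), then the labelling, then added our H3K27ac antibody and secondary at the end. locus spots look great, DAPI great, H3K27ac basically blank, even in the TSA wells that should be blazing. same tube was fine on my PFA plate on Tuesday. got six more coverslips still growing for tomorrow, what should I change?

Do both antibodies before the kit fix. Methanol/acetic acid extracts histones, which fits good DNA signals with blank H3K27ac even after TSA, but completed staining can survive it without crosslinking. Tuesday's plate makes the antibody an unlikely culprit.

1. Fix in prechilled methanol for 5 minutes at minus 20°C and wash in PBS.
2. Block in 1% BSA. Use RNase-free reagents rather than serum to protect the guide RNA.
3. Apply primary overnight at 4°C, then your ordinary secondary for an hour at room temperature.
4. Refix in fresh, cold 1:1 methanol/acetic acid for 20 minutes at minus 20°C, wash three times in PBS, then do the Cas9 labelling.

Results vary between labs and this may not hold for H3K27ac, so check it with tomorrow's six:

- Run two as above, one with TSA and one without.
- Stop a matching pair after step 3. Contrast can drop with acid, so check that the TSA increase survives, and compare intensities only within one protocol.
- Fix one as on Tuesday and stain with antibody only, as your positive control.
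- As a backup, fix one in 2% PFA for 10 minutes at room temperature, permeabilise in 0.5% Triton for 10 minutes, then do the Cas9 labelling and antibodies. Crosslinking may hinder Cas9 access.

If you need the PFA route but get weak spots, try five minutes of fixation and a longer Cas9 incubation. Failing that, stain and image H3K27ac first, then do conventional DNA FISH and relocate the same cells on a gridded coverslip.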